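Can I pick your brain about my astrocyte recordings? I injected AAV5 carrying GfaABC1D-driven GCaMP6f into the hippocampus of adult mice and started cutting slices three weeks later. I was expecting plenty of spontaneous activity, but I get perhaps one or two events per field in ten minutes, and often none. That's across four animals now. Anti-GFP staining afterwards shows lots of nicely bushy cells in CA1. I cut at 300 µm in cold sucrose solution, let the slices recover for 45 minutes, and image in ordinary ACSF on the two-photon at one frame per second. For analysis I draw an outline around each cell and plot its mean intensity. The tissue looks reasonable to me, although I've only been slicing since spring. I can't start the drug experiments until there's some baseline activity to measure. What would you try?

I'd reanalyse the movies you already have, because whole-cell averaging is the likeliest problem. Most spontaneous astrocyte activity occurs in patches of fine processes a few microns across, and disappears when averaged over the whole territory. One or two cell-wide events in ten minutes can be normal. Correct any drift, watch a lightly smoothed ΔF/F movie, then run AQuA or use a grid of roughly 5 µm squares. If local flickers appear, you may already have your baseline.

Next comes acquisition. One frame per second can miss brief events, and resting GCaMP6f is dim enough for processes to sit in the noise. Zoom in on one or two cells and record at 3 to 5 Hz or faster, at 920 nm with about 0.5 µm pixels, 40 to 80 µm below the surface. Keep the power modest, as activity that climbs during a recording can be light-induced.

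Then check the bath. If you're at room temperature, move to 32 to 34°C, with 2 to 2.5 mM calcium, about 1 mM magnesium and well-carbogenated ACSF at 2 to 3 mL/min. I'd also let slices recover for 30 minutes at 34°C, followed by at least 30 at room temperature.

On your next slice, finish with 10 µM noradrenaline, which should produce a large, widespread rise. If it does, the sensor works and the cells can respond, so concentrate on detection. A weak response points to slice health or low expression, and anti-GFP staining won't exclude either, since it amplifies faint expression. Swollen neurons and constantly bright astrocytes suggest damage, in which case try NMDG protective recovery, which helps with adult tissue. If the tissue looks healthy but the response is dim, wait until four to six weeks after injection.

Should events remain too sparse, membrane-targeted Lck-GCaMP6f reports fine processes better. In the meantime, you could test your drugs against a submaximal phenylephrine response, provided evoked activity suits your question.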